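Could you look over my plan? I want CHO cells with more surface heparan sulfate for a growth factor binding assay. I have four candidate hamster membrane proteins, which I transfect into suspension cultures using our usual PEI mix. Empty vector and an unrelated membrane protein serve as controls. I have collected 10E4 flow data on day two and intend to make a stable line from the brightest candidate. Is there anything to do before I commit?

Yes, retest the candidates without PEI. It pulls heparan sulfate proteoglycans off the surface, so your brightest candidate could simply be resisting that loss better than the equally dosed controls. That advantage would disappear in a stable line assayed long after exposure.

1. Deliver every construct with Lipofectamine and with PEI, keeping one culture untreated. Collect them together without trypsin.
2. Compare both empty-vector cultures with the untreated one. Lipids can engage proteoglycans too, so switch to electroporation if yours shifts staining.
3. Verify similar surface expression between reagents with a probe that does not bind heparan sulfate.
4. Using background-subtracted medians, calculate R = candidate / empty vector. Estimate reagent dependence as log R(PEI) − log R(lipid), with a confidence interval over independent transfections.

Rank by the lipid result, and advance candidates that exceed the controls and untreated cells with both reagents. Treat a PEI-only return toward untreated levels as probable protection. The precedent for protection is narrow and comes from human cells, so use step 2 to learn how much your CHO cells actually lose.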